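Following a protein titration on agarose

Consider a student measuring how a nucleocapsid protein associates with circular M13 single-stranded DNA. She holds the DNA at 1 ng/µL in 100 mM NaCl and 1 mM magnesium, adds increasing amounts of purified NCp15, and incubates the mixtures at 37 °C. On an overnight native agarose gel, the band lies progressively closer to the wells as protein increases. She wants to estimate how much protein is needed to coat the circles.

The direction of a shift depends on what the protein does to the shape of the DNA. Mature NCp7, near saturation and with magnesium present, draws dilute single-stranded circles into particles that outrun free DNA. Counting only slower bands would miss those complexes. This student, however, is using the precursor NCp15, which coats and retards the circles. The conventional reading applies, and increasing retardation indicates increasing coating.

To analyse the gel, measure the distance from the well to the centre of each band. Calculate relative retardation as 1 − d/d₀, where d₀ is the distance travelled by the free circle. Identify any linear contaminant in the control so that the same species is followed throughout.

Next, convert the DNA concentration to nucleotides. At 1 ng/µL this is about 3 µM, so dividing each micromolar protein concentration by three gives proteins per nucleotide. Plot retardation against this ratio, extending the titration if the curve is still rising. The start of the plateau estimates the coating requirement, although mobility need not be proportional to occupancy.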